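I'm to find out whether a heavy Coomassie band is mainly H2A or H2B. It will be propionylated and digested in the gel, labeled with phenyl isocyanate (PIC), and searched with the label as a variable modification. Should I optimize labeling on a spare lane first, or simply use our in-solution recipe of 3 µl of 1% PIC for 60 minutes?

I'd be borrowing conditions from clean samples for something recovered from a matrix, and carryover might use up reagent. With gel-extracted peptides, this recipe does leave some unlabeled. Each signal divides in two, so rare modifications can vanish. If I were hunting those, I'd use fresh 5% PIC for 90 minutes at 37 °C, and wouldn't count on extra time alone.

But I only need a protein's name. A heavy band supplies signal to spare, and the search accepts peptides with or without the label. An unlabeled H2B peptide still identifies H2B. Optimizing couldn't change my answer, so I'll use 1% for an hour and read off the matches.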